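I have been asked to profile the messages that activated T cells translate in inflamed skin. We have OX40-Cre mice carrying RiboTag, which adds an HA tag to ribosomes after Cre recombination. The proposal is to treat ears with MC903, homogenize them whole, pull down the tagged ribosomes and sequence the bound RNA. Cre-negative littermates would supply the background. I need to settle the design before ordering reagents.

Whose ribosomes will I collect? OX40-Cre also recombines extensively in healthy epidermis and hair follicles, so I must assume keratinocytes are tagged too. Subtracting Cre-negative background won't remove their transcripts. I'll transplant Cre-positive RiboTag marrow into irradiated, congenically marked, Cre-negative hosts, wait eight to twelve weeks and confirm chimerism before treating ears. Host keratinocytes then cannot be tagged. Recombination varies by allele, so I'll also stain healthy donor skin for HA. If donor ear punches give a strong recombined band, I'll test sorted B cells before blaming the germline.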